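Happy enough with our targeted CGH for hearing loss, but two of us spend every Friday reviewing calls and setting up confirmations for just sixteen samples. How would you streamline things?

I'd stop having two people review everything. Have the software sort the calls, let one person review what is flagged, and bring in the second only for reportable or ambiguous findings, as far as your accreditation allows. First, tally the last six months of calls by locus and confirmation result, because a few recurring regions probably account for most of the work.

Use that tally to build a track of benign variants and known artefacts that are annotated automatically. Keep the caller permissive (on Agilent, ADM-2 at threshold 6 with Fuzzy Zero off), since raising the threshold loses real CNVs spanning few probes while long, shallow artefacts survive. Reasonable starting filters are a DLRS below 0.2 to 0.25, at least two consecutive probes, and a mean log2 below -0.4 for losses or above 0.3 for gains, limited to exons and known regulatory regions. Then require at least a third of the probes (two in a three-probe call) to reach -0.8 or +0.5, which shallow artefacts seldom do. These cutoffs suit only non-mosaic variants.

Passing samples with nothing flagged then need only a quick look over the target gene plots for missed changes before sign-off. Exempt known pathogenic alleles from frequency filtering, since STRC deletions are common enough to be discarded as benign. Always inspect possible homozygous losses and any recessive gene where sequencing found one pathogenic variant.

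Next, make confirmations an off-the-shelf job. Keep validated MLPA or ddPCR assays for STRC/CATSPER2 and OTOA, where pseudogenes complicate the array result, and a junction PCR for the two common GJB6 deletions. Run them on a fixed plate layout every two weeks if turnaround permits, with the worksheet generated from the exported calls. Reserve custom qPCR for novel findings, and keep every working assay for relatives and future cases. Where your records show that large, clear calls always confirm, validate dropping confirmation for that class, while retaining a sample identity check.

Before switching, run the rules over 50 to 100 previous cases, including your smallest true positives, and check that every reported variant survives. Relax the log2 cutoffs wherever true ratios are compressed, as is likely at STRC and OTOA. Time the steps next Friday, too. If most of the day goes on database searches and copying results, automated annotation and report templates should come first. If it goes on calls that fail to confirm, mask the offending probes and replace them at your next array order.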